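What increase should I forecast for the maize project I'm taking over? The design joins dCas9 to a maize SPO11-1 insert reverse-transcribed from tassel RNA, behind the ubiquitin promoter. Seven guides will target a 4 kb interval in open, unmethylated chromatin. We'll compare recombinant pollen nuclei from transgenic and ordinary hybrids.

Most people would ask about access to the target, but this chromatin is open.

I'm more interested in the insert's having been copied from RNA. Such a copy captures just one processed form of a gene, without internal sequences that may govern its output. Being in frame doesn't make it functional.

The equivalent rice fusion can fail to complement a sterile mutant, possibly from missing isoforms or poor expression. If ours behaves similarly, I'd expect little or no increase, and we might abandon a good locus. Experience varies between labs, and I can't assume that maize follows rice.

I won't offer a number until we've checked. I'll make a genomic, intron-containing version and test both against dCas9 alone in spo11-1 nulls, looking for restored fertility and full-length protein in anthers. Even a version that passes may not stimulate crossovers. To give a modest gain a fair chance of showing, I'll run pooled pollen from the two inbreds in parallel and subtract its false recombinant rate, potentially as large as the true one, from both hybrids.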